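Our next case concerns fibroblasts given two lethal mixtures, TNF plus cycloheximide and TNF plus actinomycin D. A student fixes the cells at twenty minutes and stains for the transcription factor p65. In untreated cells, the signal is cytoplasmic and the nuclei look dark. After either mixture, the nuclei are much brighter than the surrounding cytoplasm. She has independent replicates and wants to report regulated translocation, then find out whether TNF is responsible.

You may hesitate when you hear that a transcription factor has changed compartments after a death stimulus. Recall when that hesitation is warranted. A protein that starts in the nucleus can turn up in the cytoplasm because the dying cell is releasing nuclear proteins generally. In that situation, we image a related nuclear protein under every treatment before claiming regulation.

Now look at the direction of travel. Her protein starts in the cytoplasm and becomes concentrated inside the nucleus. Loss of nuclear contents cannot produce that pattern, so she has no need for a paralog to exclude it. Her ordinary reading is right.

She should subtract background, calculate the ratio of mean nuclear to mean cytoplasmic intensity in each cell, and compare treated with untreated cultures, using the independent experiments as her replicates. To identify the responsible ingredient, she should apply TNF, cycloheximide and actinomycin D separately. An IKK inhibitor will then test whether the movement follows the familiar route, in which IκB is degraded and p65 is freed for import.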